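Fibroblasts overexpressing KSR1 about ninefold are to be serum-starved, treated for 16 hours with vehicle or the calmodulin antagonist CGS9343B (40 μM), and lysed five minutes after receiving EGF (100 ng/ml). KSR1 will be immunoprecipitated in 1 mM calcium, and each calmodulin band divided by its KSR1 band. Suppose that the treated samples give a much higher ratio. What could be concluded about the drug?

Uneven precipitation is the usual suspect, but dividing by recovered KSR1 allows for it. The real limitation is that every sample is taken after a stimulus, so the starting state is never seen. An inhibitor that prevents a change leaves things as they began. When that change is the breakup of a complex, mere preservation looks like a gain.

Here EGF supplies the change, and the vehicle lane is the one that moves. In these cells, EGF strips essentially all recoverable calmodulin from KSR1 within a minute. CGS9343B blocks the release without altering resting binding, and the difference outlasts hours of immunoprecipitation. To conclude that the drug recruits extra calmodulin would be to mistake a fall in the control for a rise in the treated cells.

To make the result interpretable, first sample drug-free cells at 0, 1, 5 and 10 minutes of EGF, and choose a time when release is complete. Then run vehicle and drug, each with and without EGF, in at least three independent experiments. Scale the resting vehicle ratio to 1, and subtract resting from stimulated within each treatment. Equal resting values, with changes near −1 for vehicle and 0 for drug, support the conclusion that the antagonist prevents release.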